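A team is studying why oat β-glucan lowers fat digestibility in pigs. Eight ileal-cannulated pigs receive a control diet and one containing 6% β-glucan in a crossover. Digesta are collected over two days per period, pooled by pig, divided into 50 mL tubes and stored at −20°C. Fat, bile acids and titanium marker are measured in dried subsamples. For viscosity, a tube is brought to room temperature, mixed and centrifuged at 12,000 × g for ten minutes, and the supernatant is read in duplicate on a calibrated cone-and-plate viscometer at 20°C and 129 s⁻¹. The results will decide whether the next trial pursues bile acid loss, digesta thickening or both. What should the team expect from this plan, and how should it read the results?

The fat and bile acid results should be dependable. The crossover removes much of the variation between pigs, two days of pooling smooths meal effects, and titanium corrects for differences in digesta flow. Freezing and drying should do little harm to total fat or total bile acids.

Viscosity is more fragile. For thickening in the gut to register on the viscometer, the β-glucan must still be long-chained and dissolved in the supernatant, and nothing in the plan confirms that it is. Slow freezing at −20°C concentrates the polymer between ice crystals, where it can form aggregates that do not redissolve at room temperature. Centrifugation would then discard these along with the swollen particles that also thicken intact digesta. Microbial enzymes may shorten the remaining chains during thawing. Calibration and duplicates cannot reveal such losses, so the two diets could give precise, similar readings despite differing considerably inside the pig. The size of the loss is uncertain, but it would fall mainly on the β-glucan diet.

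The instrument settings matter less. Reading at 20°C raises viscosity for both diets, and 129 s⁻¹ may narrow the gap through shear thinning, but neither is likely to erase a large difference. The likeliest misleading outcome is therefore a clear bile acid effect beside a weak viscosity effect, reflecting which property better survived handling.

The team should read viscosity on fresh aliquots at collection, before anything is frozen, and should measure uncentrifuged digesta as well as supernatant, using a vane or wide-gap geometry that tolerates particles. Thickening can be set aside if those readings also show little difference. If only frozen supernatants are available, an increase counts in its favor, but a flat result leaves it in the next trial, alongside bile acid loss if that has risen.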